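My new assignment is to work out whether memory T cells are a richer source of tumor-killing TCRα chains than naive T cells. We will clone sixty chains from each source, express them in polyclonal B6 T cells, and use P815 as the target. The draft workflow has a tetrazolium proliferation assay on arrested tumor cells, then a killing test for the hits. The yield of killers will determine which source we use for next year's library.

A quick tally of confirmed hits would undercount killers and could point us to the wrong source. With these cells, tumor-stimulated metabolic screening drops around half of the chains that can kill. I can't just double both counts, because I have no assurance that the losses fall evenly on the two libraries.

Weak costimulation from the tumor might be responsible, or dying tumor cells might mask T cell growth in the dye signal, but neither idea has been tested. What I can rely on is that the dropped chains respond to splenocytes of the tumor's haplotype.

So all 120 chains get two 72-hour assays, one with treated P815 and one with treated DBA/2 splenocytes. Significantly beating the chain's own background and the untransduced and vector-only responses in either earns a killing test. I'll count chains that kill P815 above those controls and spare EL4.

Even those yields are minimums, since double negatives may kill. If the sources come out close, I'll test the double negatives directly before choosing the library.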